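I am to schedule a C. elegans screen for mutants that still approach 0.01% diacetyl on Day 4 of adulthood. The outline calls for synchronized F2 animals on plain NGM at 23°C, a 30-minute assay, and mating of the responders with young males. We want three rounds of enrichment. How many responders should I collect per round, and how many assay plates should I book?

Both numbers depend on getting offspring from animals that are past their reproductive prime. Whenever selection comes that late, the useful sample is only the part that still breeds. I shouldn't treat that part as fixed, since earlier husbandry may change it.

My responders will be nearly out of self-sperm, which the males address. But if I budget around plain plates, I may be building an avoidably poor yield into all three rounds, and losing rare mutants in each.

The husbandry that helps is one I couldn't have deduced. FUdR prevents hatching, yet a brief early exposure can increase the progeny of hermaphrodites mated on Day 4. The mechanism is unknown and the evidence too slight to give me a multiplier.

So I'll book a wild-type pilot first: pulsed or untreated, each mated or unmated. Pulsed animals get 25 µM FUdR from 48 to 72 hours after egg preparation, then drug-free plates, with Day 1 males added at 144 hours. I'll record viable offspring per animal and the fraction producing any. Dividing the number of mothers I want by the fertile fraction in the pulsed, mated group will give my collection target, and the plate count follows from that.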